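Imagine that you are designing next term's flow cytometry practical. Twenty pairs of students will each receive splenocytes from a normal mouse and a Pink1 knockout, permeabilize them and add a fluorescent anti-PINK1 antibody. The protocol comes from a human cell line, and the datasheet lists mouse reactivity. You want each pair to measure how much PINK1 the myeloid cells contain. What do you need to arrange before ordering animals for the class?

Run a small rehearsal to find out whether the normal cells can be distinguished from the knockouts at all. Take two or three mice of each genotype, stain them together across an antibody titration, and include cells known to contain plenty of mouse PINK1, such as an overexpressing line.

Why bother, given the datasheet? Consider Lrrk2. Conjugated c41-2 recognizes the mouse protein, yet wild-type spleen cells contain so little that they look like knockouts. Overexpressing WT-Lrrk2 BAC mice do give a signal. Healthy cells continually degrade PINK1, so I suspect similar trouble, though only your rehearsal will settle it.

Now read the outcome. If the wild types separate, keep your design. If nothing stains, troubleshoot. If only the positive control stains specifically, try an immunoblot for native PINK1, or give the students cells with more protein. For example, they can stain BAC spleen for Lrrk2, subtract the knockout median within the live CD45-positive, CD11b-positive gate, and report the result as overexpression.

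So order the rehearsal mice today, and let their histograms choose the class material.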